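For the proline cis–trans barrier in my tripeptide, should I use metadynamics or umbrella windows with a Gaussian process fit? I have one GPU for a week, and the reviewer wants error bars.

I'd use well-tempered metadynamics, biasing both the improper torsion ζ and the proline ψ. Plain ω windows can hide slow ψ rotation and nitrogen pyramidalization, which a Gaussian process band won't reveal.

For a barrier near 80 kJ/mol, start with 1.2 kJ/mol hills every picosecond, widths of 0.15 to 0.2 rad, and a bias factor of 20 to 30. Run four independent 200 to 300 ns replicas, half starting cis, which should fit your week. Check on day one for repeated crossings in both directions.

Reweight each replica and report the mean barrier with its standard error, stating which rotation direction is lower.

If crossings stay rare, switch to 36 replica-exchange umbrella windows of 10 to 20 ns, repeated three times. WHAM is sufficient there.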